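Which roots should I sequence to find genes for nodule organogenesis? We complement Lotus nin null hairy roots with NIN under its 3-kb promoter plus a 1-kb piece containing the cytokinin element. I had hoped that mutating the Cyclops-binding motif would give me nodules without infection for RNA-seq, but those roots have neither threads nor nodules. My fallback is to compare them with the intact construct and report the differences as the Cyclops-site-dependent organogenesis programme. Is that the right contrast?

The usual approach is to accept a compact enhancer because it gives some rescue, then attribute every lost process to the mutated motif. Its flaw is that a barely adequate enhancer exaggerates the need for that motif. At Lotus NIN, a longer cytokinin-element region supports nodule formation even with your mutation. Your gene list would largely reflect roots with and without nodules, under a label that depends on where you cut the enhancer.

You can probably get the material you first wanted as follows.

1. Amplify about 5 kb of native sequence, extending roughly 2.4 kb upstream and 2.2 kb downstream of the 472-bp core. Join it to the 3-kb promoter driving NIN. This is the change that matters most, and extra sequencing replicates cannot replace it.

2. Test the intact long and short constructs beside wild type. For threads, nodules and infected nodules separately, divide positive root systems by transgenic root systems examined. Expect the longer enhancer to roughly double the share with infected nodules, while threads differ much less.

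3. Put the mutation into the construct nearest wild type on every measure. With 5 kb, expect root hair threads to disappear and nodules to remain. If both vanish, try more flanking sequence before declaring a shared requirement.

4. Inoculate with fluorescent rhizobia, subtract infected nodules from total nodules, and section a sample to verify that the remainder are uninfected.

5. If you have a mutant background that nodulates but is defective in infection, cross-check the infection effect there.

6. Only then harvest for RNA-seq. Comparing uninfected nodules with matched root tissue gives organogenesis candidates, with nodules from the intact long construct as an infected reference.

Support for 5 kb is limited to this locus in hairy roots, and the minimum length is unknown. Transgenes can also overstate requirements: removing the endogenous element only reduces thread formation. Any claim of strict dependence needs a test at the native site.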